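Sealed microplates are meant to let researchers follow individual flies throughout life. When plates are replaced only weekly, however, certain strains die prematurely, probably because of condensation. A tolerant strain survives normally and makes the housing seem sound.

Recordings from fly muscle test whether nerves compensate for blocked receptors. Normal animals do so in both low and physiological calcium, but certain mutants fail in the usual low-calcium solution alone. Nobody knows why. In each example, a forgiving reference hides how restrictive the conditions are.

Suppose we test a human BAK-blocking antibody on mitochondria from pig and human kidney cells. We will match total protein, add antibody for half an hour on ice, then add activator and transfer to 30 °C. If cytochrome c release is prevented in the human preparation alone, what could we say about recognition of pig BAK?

The thing to spot is a common procedure validated on only one of the subjects. Subjects have different tolerances, so the reference's success cannot vouch for the other.

| Role | Lifespan | Recording | Antibody test |
|---|---|---|---|
| Default | Weekly changes | Low calcium | Ice |
| Tolerant subject | Hardy strain | Normal fly | Human BAK |
| Subject at risk | Sensitive strain | Mutant | Pig BAK |
| Tempting claim | Ages faster | Cannot compensate | Is not recognised |

The error would run towards missing real inhibition. One antibody binds mouse BAK too slowly to block it efficiently after cold incubation, possibly because a loop must move. Whether pig BAK behaves likewise needs testing, so call the negative inconclusive.

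Calcium can be raised just before recording, but warmth must come well before activation, which is irreversible. Pre-incubate both species with 0.1 mg/mL antibody for 30 minutes at 30 °C and, separately, on ice. Include warmed, unactivated controls with and without antibody, and check binding by native gel shift. If binding and inhibition rise together, report that the antibody inhibits pig BAK after pre-incubation at 30 °C.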